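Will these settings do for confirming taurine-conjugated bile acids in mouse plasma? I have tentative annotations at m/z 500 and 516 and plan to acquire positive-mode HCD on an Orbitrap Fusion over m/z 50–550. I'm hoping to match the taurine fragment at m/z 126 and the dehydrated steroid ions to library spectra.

Possibly, but a Fusion scanning from 50 can leave ions above about 250, five times the start, too faint for good matches. That includes your large steroid fragments. The evidence is anecdotal and labs' outcomes conflict, so try it yourself. Infuse a standard around m/z 400 with fragments spanning 250, and repeatedly swap between starts of 50 and 85, leaving everything else alone. If the heavy ions gain absolute signal while lighter ones stay flat, use 85, which still captures taurine. If there's no gain, keep your range.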